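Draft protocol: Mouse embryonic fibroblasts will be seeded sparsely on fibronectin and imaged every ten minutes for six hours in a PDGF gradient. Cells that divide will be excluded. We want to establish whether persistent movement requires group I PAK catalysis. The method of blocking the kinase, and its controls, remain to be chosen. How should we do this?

Comments: Changes in proliferation won't distort the tracks, because dividing cells are excluded.

Isolating catalysis means silencing one function of a protein while sparing the others. If catalysis also ends the protein's binding interactions, those can become exaggerated. PAK probably releases itself from Rac by autophosphorylation, and when inhibited it appears to collect as a scaffold and raise PI3K signalling. Cells could then ignore the gradient even if catalysis were dispensable. A second inhibitor or a kinase-dead mutant can reproduce the same error. Not every lab sees excess signalling, and some cancer lines lose phospho-AKT instead, so build the check into the protocol.

1. Compare 1 µM G5555 with vehicle at the assay's timing. Measure phospho-AKT relative to total AKT, spreading, and cortactin rings in at least 100 cells per replicate.
2. An hour before tracking, add vehicle, G5555, 10 µM LY294002 to inhibit PI3K, or both. Run each with and without a gradient.
3. Divide net displacement by path length over equal durations, and subtract each no-gradient value from its gradient value.
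4. Confirm that this response survives LY294002 alone, and that co-treatment suppresses excess signalling with PAK still inhibited.
5. Claim support for a catalytic requirement only if both drugs together give a smaller response than LY294002 alone.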